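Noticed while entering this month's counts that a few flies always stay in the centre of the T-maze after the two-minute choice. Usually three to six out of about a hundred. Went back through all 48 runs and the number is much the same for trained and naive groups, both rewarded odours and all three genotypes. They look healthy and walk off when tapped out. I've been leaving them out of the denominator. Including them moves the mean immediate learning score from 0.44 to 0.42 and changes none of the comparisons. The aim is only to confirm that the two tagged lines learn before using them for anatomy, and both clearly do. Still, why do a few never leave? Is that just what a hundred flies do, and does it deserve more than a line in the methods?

Yes, that's just what a hundred flies do, and a line in the methods is enough. At any moment a few are grooming, sitting still after the transfer or crossing the centre as you close it. The number is small and similar across groups, and changes none of your comparisons.

You could write: "Flies remaining in the centre (typically 3 to 6%, similar across groups) were excluded from the score; including them changed the mean from 0.44 to 0.42 and affected no comparisons." Both lines learn, so go ahead with the anatomy.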